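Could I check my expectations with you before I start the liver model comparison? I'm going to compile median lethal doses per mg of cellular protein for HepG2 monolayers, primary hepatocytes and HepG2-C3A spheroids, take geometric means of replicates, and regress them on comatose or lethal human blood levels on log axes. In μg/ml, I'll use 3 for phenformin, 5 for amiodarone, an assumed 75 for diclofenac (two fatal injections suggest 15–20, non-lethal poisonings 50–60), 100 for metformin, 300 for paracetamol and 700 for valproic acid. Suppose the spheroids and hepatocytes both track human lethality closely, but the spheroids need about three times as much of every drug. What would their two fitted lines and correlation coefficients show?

You would get two parallel lines with essentially the same high correlation coefficient. With culture dose on the vertical axis, the spheroid line would sit about 0.48 log units above the hepatocyte line.

Multiplying every dose by three adds log10(3) to every point. That raises the intercept but leaves the slope and the scatter around the line alone. If the factor were exactly three, the correlations would be identical, and with roughly three they will differ only slightly. The slopes would be near one if culture doses are proportional to human levels, though close tracking alone doesn't require that.

The value I pause over is diclofenac, since 75 is assumed and you have only six points. Could it move the fit enough to matter? Your human levels run from 3 to 700 μg/ml, about 2.4 log units, and 75 lies close to their geometric mean of roughly 54, where it has little leverage on the slope. Using 50–60 would shift it by only 0.1–0.2 log units. Using 15–20 would shift it by about 0.6, so let me try that case. If the fit were perfect at 75, moving that point to around 17 would lower r from 1 to roughly 0.96 and flatten the slope by about 5%. That is still a strong correlation. Both regressions also use the same human values, so they would change together and keep their threefold separation. It's fine to use 75 and label it as assumed.

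So the two models would predict the relative lethality of these six drugs equally well, each with its own calibration. The spheroids' lower sensitivity per mg of protein would appear in the intercept, where the difference between the lines, converted back from logs, gives you your factor of three.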